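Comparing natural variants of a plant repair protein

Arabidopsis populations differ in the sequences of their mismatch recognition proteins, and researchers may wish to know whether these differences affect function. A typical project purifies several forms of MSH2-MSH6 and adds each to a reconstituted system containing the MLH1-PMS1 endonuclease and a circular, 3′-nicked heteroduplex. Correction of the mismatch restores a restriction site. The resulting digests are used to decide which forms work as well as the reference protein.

Compare each form with the reference at two total salt concentrations, beginning with 100 and 140 mM KCl. A protein that activates the endonuclease badly at the upper concentration can look entirely normal at the lower, possibly because weak contacts survive there. An inactive-endonuclease control gives no warning, since the permissive repair still uses that enzyme.

To obtain total salt, multiply each addition's volume by its salt concentration, sum the products, and divide by the reaction volume. Storage buffers can supply tens of millimolar, so equalize the tubes at every stage.

Next, measure incision at those same totals. Leave out exonuclease, RPA and polymerase, resolve the DNA on a denaturing gel, and probe the nicked strand. For each assay and concentration, compute (variant − background)/(reference − background) from three or more experiments. A value that shrinks as salt increases marks a salt-sensitive defect.

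These concentrations derive from just one yeast mutant. For plant proteins, titrate the reference and choose an upper level that preserves its activity. Forms that pass throughout still need genetic confirmation.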